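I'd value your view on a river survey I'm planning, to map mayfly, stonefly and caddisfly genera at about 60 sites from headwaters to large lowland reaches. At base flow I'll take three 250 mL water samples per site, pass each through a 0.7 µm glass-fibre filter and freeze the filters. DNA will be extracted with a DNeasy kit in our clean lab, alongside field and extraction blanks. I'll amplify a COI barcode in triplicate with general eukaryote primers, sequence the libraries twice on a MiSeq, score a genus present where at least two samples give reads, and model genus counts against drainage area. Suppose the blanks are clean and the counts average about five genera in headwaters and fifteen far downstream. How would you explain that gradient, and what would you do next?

River water carries DNA from upstream, so travel must be set against loss. At roughly 0.3 m/s, water moves about 1 km per hour, while DNA degrades over hours to days. Capture on the bed can remove it within hundreds of metres in shallow headwaters, but in deep reaches it can travel kilometres to tens of kilometres. A lowland sample therefore pools many habitats and tributaries. Just three tributaries contributing three or four additional genera each could supply the whole ten-genus difference with no rise in local richness. Clean blanks cannot exclude this.

Detection is also likely to be thin. General eukaryote primers mostly amplify algae and other small organisms. At roughly 100,000 reads per sample, a target share of 0.1–1% leaves 100–1,000 reads for all three orders, and 250 mL may hold only a few copies from a rare genus. Resequencing cannot recover uncaptured molecules, and the two-sample rule drops marginal detections. Five genera is low for healthy headwaters, which often hold roughly 10–25, so missed genera could also be as numerous as the gradient itself.

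The likeliest explanation is downstream accumulation of transported DNA combined with incomplete detection, so the counts do not show that more genera live in lowland reaches. The next step is to kicknet a subset of sites across drainage areas, re-amplify the extracts with insect-targeted primers, and check whether the extra downstream genera live locally or only upstream. Local richness should then be mapped with a model that includes discharge, transport and decay.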